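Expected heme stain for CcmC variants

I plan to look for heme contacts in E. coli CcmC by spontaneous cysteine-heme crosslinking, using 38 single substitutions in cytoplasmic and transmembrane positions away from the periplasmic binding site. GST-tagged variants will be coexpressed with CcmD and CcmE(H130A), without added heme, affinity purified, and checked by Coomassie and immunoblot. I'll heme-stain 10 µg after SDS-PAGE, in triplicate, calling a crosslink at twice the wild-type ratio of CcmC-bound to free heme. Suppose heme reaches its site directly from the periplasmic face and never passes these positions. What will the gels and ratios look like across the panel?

Let's follow the heme from where the cell makes it. Endogenous synthesis supplies it, so we don't need to add any. On our assumption, it reaches the periplasmic site without meeting any of the 38 cysteines. CcmE(H130A) cannot attach it covalently, so it stays in the CcmCDE complex and comes through purification. SDS then releases most of it to run near the dye front, while a little may remain associated with GST-CcmC. That residue gives us our wild-type background ratio.

Could heme meet a cysteine by another route? It partitions into membranes and detergent, and becomes free on denaturation. But a thioether needs a thiol suitably placed against a vinyl group, and passing encounters should yield far less than sustained contact in a binding pocket. We would need enough adduct to match the entire background signal before reaching twofold, which is unlikely at these distant positions.

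We can also lose heme before the gel if a substitution disturbs folding or assembly. Usually that lowers both the retained and free signals, leaving the ratio similar. If free heme falls close to background, though, the ratio becomes unstable and could exceed two without a crosslink. This might affect an occasional variant, and we would recognise it from weak total heme and no increase in staining per unit of CcmC. Losing the dye front would similarly distort the denominator, so we keep it on the gel.

We should therefore see wild-type-like lanes across the panel, with GST-CcmC present by Coomassie and immunoblot, a strong free-heme signal, and faint or undetectable staining at GST-CcmC. Normalised ratios should cluster around one, with no variant reproducibly reaching a genuine twofold increase. A known crosslinking cysteine in the periplasmic site would confirm that the assay worked. This result would fit direct periplasmic loading, although it would not prove it, since brief passage can also escape crosslinking.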